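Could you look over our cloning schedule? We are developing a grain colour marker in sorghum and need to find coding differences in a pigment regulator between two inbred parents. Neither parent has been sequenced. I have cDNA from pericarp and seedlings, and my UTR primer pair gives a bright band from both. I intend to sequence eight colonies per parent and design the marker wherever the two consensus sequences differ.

Add a second forward primer before you pick any colonies. A parent could carry two first exons with different 5′ UTRs, both joined to the rest of the gene by splicing. Your consensus would then reflect whichever transcript amplifies more readily, however bright the band. You might build a marker on a difference between copies that both parents possess. I cannot say how likely that is, but checking is cheap.

1. Look for extra exon copies in the reference, searching far upstream.
2. Place one forward primer just before the start codon and another, without overlap, earlier in the 5′ UTR. Pair each separately with the same 3′ UTR primer for both parents, keeping tissues apart.
3. Clone all band sizes and read roughly a dozen inserts per reaction. Score each reaction by itself, noting UTRs alongside coding variants.
4. Adopt a consensus only where both primers support it and no rival recurs, splice variants aside.
5. Resolve any conflict by sequencing that parent's locus and upstream DNA. Test both parents by copy-specific genomic PCR, and confirm apparent absences by sequencing.

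Design the marker once you know which copy holds the variant.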